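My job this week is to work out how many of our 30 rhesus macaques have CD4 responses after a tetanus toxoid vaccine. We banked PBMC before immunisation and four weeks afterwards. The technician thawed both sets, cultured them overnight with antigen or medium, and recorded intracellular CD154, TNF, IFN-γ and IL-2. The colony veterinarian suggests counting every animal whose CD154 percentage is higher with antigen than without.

First I should ask what that rule would do if no animal had responded. Two noisy wells rarely match, so about half could pass anyway. CD154 can also have considerable background overnight, and anything the antigen preparation activates non-specifically would survive subtraction.

I'll look over the medium wells marker by marker, then define the response as CD4 cells containing TNF, IFN-γ or IL-2. Cells showing only CD154 will be reported apart from these.

For every sample, I'll build a two-by-two table of cytokine-positive and cytokine-negative counts in antigen and medium. I'll apply a one-sided Fisher's exact test and correct across samples by Benjamini–Hochberg. Passing takes an adjusted value of 0.01 or lower together with at least three times background, so a 0.03% control demands 0.09% or more. Modest responses may slip through undetected.

I'm borrowing this caution from human tuberculosis assays, where support is slim and inconsistent across labs. It needs testing in macaques. The earlier bleeds let me do that: in previously unvaccinated animals, a trustworthy readout should start mostly negative and climb after immunisation.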